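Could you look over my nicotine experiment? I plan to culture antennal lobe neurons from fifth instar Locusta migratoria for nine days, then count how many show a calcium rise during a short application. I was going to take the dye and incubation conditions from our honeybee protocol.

Change the dye to Cal-520 AM, which works in your preparation. Several common AM ester indicators give little usable cytosolic signal in cultured migratory locust neurons, so the bee protocol could make nicotine-sensitive cells look silent.

Wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load with 8 µM dye in that medium for 90 minutes at 30 °C. Finish every recording with 5 µM calcimycin, a calcium ionophore, in calcium-containing medium. Score a cell only if it clearly brightens at that final step.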